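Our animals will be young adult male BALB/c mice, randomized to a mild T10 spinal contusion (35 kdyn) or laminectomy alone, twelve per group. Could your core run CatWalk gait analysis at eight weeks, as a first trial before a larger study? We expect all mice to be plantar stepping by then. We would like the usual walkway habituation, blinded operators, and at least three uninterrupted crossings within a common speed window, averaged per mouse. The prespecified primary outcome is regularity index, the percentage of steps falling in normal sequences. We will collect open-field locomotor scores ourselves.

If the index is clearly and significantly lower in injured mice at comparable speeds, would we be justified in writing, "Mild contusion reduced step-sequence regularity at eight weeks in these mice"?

My first concern is sensitivity. Mice with a mild contusion may recover enough by eight weeks for the regularity index to sit near its ceiling. That would make a null result hard to interpret, but the sentence is conditional on a clear reduction, and a ceiling cannot create one.

Could something other than the contusion lower the index? Speed and hesitation affect gait, but the crossings are uninterrupted, habituated and compared at similar speeds. Laminectomy controls account for the surgery, while randomization and blinding cover allocation and operator bias. Averaging per mouse keeps the sample at twelve per group, so repeated crossings won't inflate significance.

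Next I need to consider whether the walkway can see the steps. It detects light scattered where a paw touches the glass, so a white coat does not prevent detection. Dragging would make the index hard to interpret, but plantar stepping is a reasonable expectation this long after a mild injury, and their open-field scores will show whether it holds. Injured paws might print more faintly, but weight-bearing steps still make contact, and labelling prints against the video is part of ordinary blinded classification. An occasional skipped or extra placement is a real departure from the sequence, which is what the index is meant to count.

That leaves the wording. A lower index could arise from weakness, poor balance or disrupted coupling between the limbs, so a claim about particular circuits would overreach. Their sentence names no mechanism. It states the prespecified outcome, at one time point, in these animals, and the randomized comparison supports the causal verb.

I see nothing that calls for a change. We should run the trial as proposed, and if the index is clearly lower at comparable speeds, they can use the sentence as written.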